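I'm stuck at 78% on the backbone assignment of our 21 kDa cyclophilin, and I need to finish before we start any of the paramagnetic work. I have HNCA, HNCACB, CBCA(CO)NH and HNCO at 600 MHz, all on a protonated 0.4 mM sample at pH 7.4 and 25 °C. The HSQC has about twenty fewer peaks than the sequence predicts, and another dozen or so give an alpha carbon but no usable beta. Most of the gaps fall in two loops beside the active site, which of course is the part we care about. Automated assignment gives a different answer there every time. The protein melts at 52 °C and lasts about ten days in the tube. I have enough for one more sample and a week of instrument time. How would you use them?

Spend the last sample on better conditions, probably pH 6.5 and 0.7 to 0.8 mM if solubility allows. The missing amides are probably lost to solvent exchange or loop motion, and more scans will recover few of them.

Use the first day for HSQCs on old or spare material:

- Lower the pH in steps, so you can track assignments. Peaks that appear suggest solvent exchange, which is about eightfold slower at 6.5.
- Compare 15, 25 and 35 °C. Cooling reduces solvent exchange, while warming often sharpens conformationally broadened peaks. I'd stay at or below 30 °C for long runs.
- If neither helps, try cyclosporin A, which may settle the loops. It binds in slow exchange, so this is most useful if your paramagnetic work can use the complex.

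In the best condition, allow a day and a half for HNCA and HN(CO)CA, two for HNCO and HN(CA)CO, one for CBCA(CO)NH and the remainder for a 15N NOESY-HSQC. Carbonyls and sequential NOEs resolve ambiguous alpha links, while CBCA(CO)NH can supply a missing beta through the next residue. Use 25 to 30% nonuniform sampling for the triple resonance experiments, with HSQCs between them to monitor decay.

If you have yet to express the sample, deuteration is the best fix for weak betas, provided the amides back-exchange. Run HNCACB and HN(CO)CACB instead of CBCA(CO)NH in that case.

Assign the loops by hand, and leave doubtful residues out of the paramagnetic analysis.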